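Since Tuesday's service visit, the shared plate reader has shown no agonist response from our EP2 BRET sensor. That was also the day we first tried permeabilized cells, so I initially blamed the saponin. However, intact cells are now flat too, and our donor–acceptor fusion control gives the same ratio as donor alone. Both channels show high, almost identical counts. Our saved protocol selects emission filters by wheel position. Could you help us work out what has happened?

Most likely the filters were moved or removed during servicing, so your protocol now selects the wrong positions. High, matching counts suggest two empty slots passing unfiltered light. The failed fusion control points away from both saponin and EP2.

Check the wheel against the software's filter table, then correct the positions. You want roughly 480 and 530 nm for Rluc/YFP, or a 460 nm donor filter for NanoLuc. If those are right, ask the engineer whether the wheel is turning or the protocol has defaulted to unfiltered luminescence, and borrow another reader meanwhile.

Once the fusion ratio is clearly above donor alone, retest intact and permeabilized cells together, since saponin hasn't had a fair trial. Warn the other users too, as filtered readings since Tuesday may need repeating.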